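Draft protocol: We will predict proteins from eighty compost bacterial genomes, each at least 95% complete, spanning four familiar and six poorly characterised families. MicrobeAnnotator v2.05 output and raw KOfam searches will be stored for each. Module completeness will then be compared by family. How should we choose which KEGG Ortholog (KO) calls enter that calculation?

Comments: One acceptance rule must serve both typical and atypical cases, and such rules tend to shortchange the atypical. Selecting molecular motors by the tidy circles their attached beads trace similarly excludes many working ones. Here, strict thresholds would miss divergent proteins and understate the six families' abilities. MicrobeAnnotator adds an unrelated, opposite error by accepting any hit to thresholdless profiles.

1. Remove every KO lacking a numeric threshold, unless its hit reaches the lowest score among the sequences behind that profile.
2. Keep other hits that meet their thresholds.
3. For unannotated proteins, collect raw hits with e-values at most 1e-5 and scores at least half the threshold.
4. Assign a KO only if those hits all agree, then calculate completeness.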